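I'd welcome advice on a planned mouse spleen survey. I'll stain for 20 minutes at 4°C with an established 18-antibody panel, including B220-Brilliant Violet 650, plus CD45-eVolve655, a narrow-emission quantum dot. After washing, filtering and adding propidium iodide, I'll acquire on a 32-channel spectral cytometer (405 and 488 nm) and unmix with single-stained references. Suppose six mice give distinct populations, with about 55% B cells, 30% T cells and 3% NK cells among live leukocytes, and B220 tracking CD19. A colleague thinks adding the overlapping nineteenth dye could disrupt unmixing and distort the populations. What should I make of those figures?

The pair I need to think about is BV650 and eVolve655, since both are excited at 405 nm, peak close together and will sit on the same B cells. Unmixing uses the whole signature, though. The quantum dot has a narrow peak and is also excited at 488 nm, whereas BV650 has a broader red tail, residual violet-blue emission and little excitation at 488 nm. With 32 channels and matching references, those differences should be enough to separate them.

Could bright CD45 staining still spread the B220 signal? Some broadening is likely, but to change the proportions it would have to blur a normally wide gap between positive and negative cells. Because all leukocytes carry CD45, I would then expect false or smeared B220 on T and NK cells, and poor agreement with CD19. Distinct populations with B220 tracking CD19 argue directly against that.

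I would take the figures at face value. About 55% B cells, 30% T cells and 3% NK cells is an ordinary mouse spleen composition, and nothing in that result suggests the nineteenth dye has materially distorted it.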